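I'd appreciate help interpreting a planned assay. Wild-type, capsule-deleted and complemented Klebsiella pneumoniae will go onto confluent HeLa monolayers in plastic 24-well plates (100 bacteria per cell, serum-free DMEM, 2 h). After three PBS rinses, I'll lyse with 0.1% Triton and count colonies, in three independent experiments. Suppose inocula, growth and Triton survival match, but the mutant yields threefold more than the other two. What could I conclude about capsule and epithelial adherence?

You could conclude that capsule reduces Klebsiella adherence to HeLa cells under these conditions, provided the threefold difference holds across your three experiments. Complementation restores the wild-type level, which ties the effect to the deletion, and matched inocula, growth and Triton survival rule out the main ways of getting unequal counts from equal binding.

Bacteria stuck to plastic could also be counted, and losing capsule can make Klebsiella stickier on such surfaces. To explain your result, though, extra plastic binding would have to supply about two-thirds of the mutant's colonies. That is unlikely here. The confluent monolayer covers the floor, where these non-motile bacteria settle, leaving mainly the vertical walls exposed. Two hours allows little biofilm development, three rinses remove loosely held bacteria, and mild Triton lysis releases those on cells much more readily than any firmly fixed to the walls.

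The result also makes physical sense, because a thick, hydrated, negatively charged capsule can mask short adhesins and hinder close contact with the cell membrane, although your assay doesn't identify the adhesin involved. Lysis recovers any internalised bacteria along with those on the surface, so the usual name for the measurement is cell-associated bacteria.

Express the counts as a percentage of the inoculum, treat each independent experiment as one replicate, and report that capsule deletion increased association with HeLa cells about threefold and that complementation reversed it.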